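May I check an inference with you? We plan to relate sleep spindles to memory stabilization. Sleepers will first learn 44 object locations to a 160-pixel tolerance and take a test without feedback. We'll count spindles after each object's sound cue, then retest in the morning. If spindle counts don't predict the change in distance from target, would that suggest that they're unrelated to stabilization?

Your outcome is anchored to an answer that participants never have to master. After undemanding training, people carry away a slightly displaced memory, and reactivation presumably acts on that.

Imagine two objects, each 70 pixels off at bedtime. One draws many spindles and stays still. The other draws none and moves 24 pixels sideways, finishing 74 off. Their change scores barely differ, so you could overlook a real relationship.

Relate spindles primarily to the distance between each object's evening and morning placements, and report the accuracy analysis as well. Leave out likely evening guesses, for example errors over two standard deviations above that sleeper's mean. Before examining spindles, establish that morning responses are on average closer to evening responses than to targets for most sleepers. If they aren't, keep target error as your outcome.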